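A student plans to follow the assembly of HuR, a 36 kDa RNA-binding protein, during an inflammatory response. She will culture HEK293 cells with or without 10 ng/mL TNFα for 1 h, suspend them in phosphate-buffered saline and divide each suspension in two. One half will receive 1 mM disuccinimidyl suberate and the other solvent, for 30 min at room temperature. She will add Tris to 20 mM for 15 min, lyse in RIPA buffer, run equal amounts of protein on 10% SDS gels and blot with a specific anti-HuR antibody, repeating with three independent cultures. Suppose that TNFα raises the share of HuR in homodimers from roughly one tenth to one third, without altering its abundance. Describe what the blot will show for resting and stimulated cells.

I start with what survives the gel. SDS separates noncovalent dimers, so only covalently joined pairs will run near 72 kDa. Disuccinimidyl suberate enters intact cells, PBS has no competing amines, and Tris quenches the reagent before lysis. RIPA therefore cannot undo the captured dimers or encourage much new crosslinking.

What else does the crosslinker do? It can join HuR to neighbours in ribonucleoprotein complexes. To hide the change, those products would have to consume most of the dimer or form a strong band at the same size. Assorted partners are more likely to give scattered bands and a high smear. Size alone would not prove homodimer identity, but here the increase in homodimers is given.

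It also modifies lysines, which could weaken antibody binding, and it captures only some dimers. Both effects should be similar in resting and stimulated cells, so I expect them to alter absolute band shares much more than the comparison.

I would therefore expect the solvent lanes, run under normal reducing conditions, to show one band at about 36 kDa, equally strong with or without TNFα. Both crosslinked lanes should retain a dominant monomer and gain a band near 72 kDa, faint in resting cells and roughly threefold stronger after stimulation, with slightly less monomer and perhaps some larger material. The dimer shares will probably fall below one tenth and one third. If capture were 30%, for example, they would be about 3% and 10%.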